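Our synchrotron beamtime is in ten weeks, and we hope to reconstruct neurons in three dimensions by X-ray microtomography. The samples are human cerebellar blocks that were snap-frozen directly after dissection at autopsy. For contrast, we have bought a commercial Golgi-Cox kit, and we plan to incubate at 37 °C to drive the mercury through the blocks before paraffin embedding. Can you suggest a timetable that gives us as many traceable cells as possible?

Book a month of that time for impregnation on ice. Heat speeds diffusion, but it also speeds autolysis in tissue that was frozen unfixed. At 37 °C you should expect several times fewer labelled cells and hardly any spines, even with a kit. The scanner cannot recover structures that decayed before they took up metal.

On day 0, prechill the impregnation solution, let the blocks soften only enough to cut 3 mm slabs, and submerge them at once. Include spares. Stand the closed jars in a dark ice-water bath and replenish the ice throughout, including weekends. Replace the solution with a cold batch on days 1, 8, 15, 22 and 28.

On day 30, take the slabs out for paraffin embedding. Inspect 100 µm sections of a spare under a light microscope, judging success by branches and spines.

Cold filling reaches somewhat less far along dendrites, so add a warmer test piece if whole arbors matter. Leave stained vessels out of your reconstructions. Support for this schedule comes from a little optical work, so verify separately that the beamline resolves spines.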